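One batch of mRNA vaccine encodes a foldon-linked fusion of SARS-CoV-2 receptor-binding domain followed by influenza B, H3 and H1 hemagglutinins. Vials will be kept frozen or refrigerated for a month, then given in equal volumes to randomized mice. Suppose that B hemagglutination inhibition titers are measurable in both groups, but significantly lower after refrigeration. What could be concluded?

Model answer: The antigen being measured sits behind another in one chain. Such tethering can weaken a domain, possibly by disturbing its folding, and B hemagglutinin is susceptible despite flanking foldons. Both groups may well have depressed titers.

For position to explain a difference between groups, however, it must differ between them, and these vials hold the same construct from the same batch.

To improve the vaccine, one would put B hemagglutinin directly after the signal peptide and the extra antigen last. This question needs no redesign or additional control. Conclude that refrigeration preserves this batch's B potency less well than freezing, and report the geometric mean titer ratio with its confidence interval.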